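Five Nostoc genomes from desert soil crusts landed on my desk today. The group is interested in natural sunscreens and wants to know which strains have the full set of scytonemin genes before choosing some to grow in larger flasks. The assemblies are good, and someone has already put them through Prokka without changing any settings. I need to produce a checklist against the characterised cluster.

Most people would feed the existing annotations straight into antiSMASH. That could make me reject a good strain, because Prokka removes coding sequences overlapping predicted RNAs, and one spurious antisense tRNA is enough. antiSMASH would repeat the omission even with gene finding enabled, since that only applies to unannotated records. I will instead supply raw nucleotide FASTA for all five strains and the reference, using `--genefinding-tool prodigal`. My checklist will come from those fresh calls, and no gene gets crossed off until I have looked for it with tblastn.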